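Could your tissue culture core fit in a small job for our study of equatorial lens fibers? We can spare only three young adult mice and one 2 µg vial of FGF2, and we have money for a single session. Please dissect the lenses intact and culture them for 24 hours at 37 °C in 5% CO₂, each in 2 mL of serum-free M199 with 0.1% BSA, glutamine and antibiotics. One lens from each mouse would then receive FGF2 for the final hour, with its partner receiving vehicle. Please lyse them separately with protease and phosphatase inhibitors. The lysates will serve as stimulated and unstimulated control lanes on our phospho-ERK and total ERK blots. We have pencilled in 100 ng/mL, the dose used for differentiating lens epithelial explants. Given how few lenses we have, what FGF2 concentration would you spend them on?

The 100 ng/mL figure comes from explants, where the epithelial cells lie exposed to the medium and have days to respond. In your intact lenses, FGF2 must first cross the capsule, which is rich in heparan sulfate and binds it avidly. That could matter for a trace dose, but 100 ng/mL is well above what is normally needed to activate ERK, and each tiny lens will sit in a bath holding 200 ng. There is ample margin for some binding to the capsule.

Could a differentiation dose instead be too much for an intact lens? It could if you meant to image the equatorial fibers or keep them close to their normal state, because sustained strong FGF signaling can change their shape and behavior. These lenses, however, will be lysed after one hour, and their only job is to give a clearly stimulated lane beside an unstimulated one. Fiber shape never enters that result, while a gentler dose would risk a faint difference that you cannot afford to repeat.

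I would keep 100 ng/mL for all three treated lenses, which uses 0.6 µg of your 2 µg vial. I would add the FGF2 and vehicle in equal small volumes to the existing medium, since handling can itself activate ERK, and then lyse as you describe.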